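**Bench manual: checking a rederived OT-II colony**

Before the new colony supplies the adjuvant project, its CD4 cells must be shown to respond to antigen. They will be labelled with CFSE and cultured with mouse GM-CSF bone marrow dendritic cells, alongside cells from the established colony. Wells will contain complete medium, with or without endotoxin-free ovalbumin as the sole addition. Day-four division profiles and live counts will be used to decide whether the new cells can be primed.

Use the ordinary proliferation assay. Extra precautions apply when CpG1826 or CL097 is left in these co-cultures at 1 μg/ml, because those agonists suppress division. That work calls for parallel arms with L-NMMA, indomethacin, both and neither. Here ovalbumin is the only addition, and OT-II cells proliferate to it by day four without inhibitors.

1. **Prepare one batch of dendritic cells for the whole test.** Sharing the presenting cells keeps differences between batches from being blamed on a colony.

2. **Purify and label CD4 cells from both colonies side by side.** Check viability and confirm a single bright CFSE peak, since uneven staining blurs the generations.

3. **Combine 1×10^5 dendritic cells with 5×10^5 T cells per culture.** Equal starting numbers make the final counts comparable. Keep donors separate so that you can see variation among mice.

4. **Add 25 μg/ml ovalbumin to half of the cultures.** The remainder show where undivided cells sit and how much division occurs without antigen.

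5. **Incubate for four days with no inhibitors.** They would raise the antigen-driven response, but it is already detectable, so the additional wells would not help answer this question.

6. **Measure CFSE dilution and count live OT-II cells.** Use a viability dye and T cell markers, so that dead cells and unlabelled dendritic cells are not scored as divided lymphocytes.

7. **Read the established colony first.** It is the positive control. If it fails to divide, check the antigen and dendritic cells and repeat the run before judging the new animals.

8. **Compare the new colony's wells with and without antigen.** Look for successive CFSE peaks that depend on ovalbumin and broadly resemble those of the positive control. When they are present, record the cells as responsive and release the colony for use.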